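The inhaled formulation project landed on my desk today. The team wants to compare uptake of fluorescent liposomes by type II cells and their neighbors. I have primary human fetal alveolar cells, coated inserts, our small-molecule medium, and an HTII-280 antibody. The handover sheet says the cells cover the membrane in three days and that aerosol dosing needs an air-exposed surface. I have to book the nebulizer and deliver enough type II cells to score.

First I must let the type II population build under liquid, for about two weeks from seeding. A covered membrane on day 3 will look ready for dosing, but it will be mostly type I-like. HTII-280+ cells gather on that layer afterward, and early air exposure would leave me fewer of the very cells we want to measure.

I will therefore drain the upper chambers on day 14 and book the nebulizer for days 21–28, once the junctions have matured. The medium stays the same, changed every two to three days. If bookings are tight, one week submerged and one in air is workable.

The schedule has a narrow evidence base, so I will fix submerged spares on days 3, 7, 14, and 21 to see where 100 × HTII-280+ cells / total nuclei flattens out. Counts per area will tell me whether the rise is real growth.

I should plan imaging around roughly one type II cell in ten. Pro-SP-C cannot assign cell identity here, because it would label almost everything during expansion.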